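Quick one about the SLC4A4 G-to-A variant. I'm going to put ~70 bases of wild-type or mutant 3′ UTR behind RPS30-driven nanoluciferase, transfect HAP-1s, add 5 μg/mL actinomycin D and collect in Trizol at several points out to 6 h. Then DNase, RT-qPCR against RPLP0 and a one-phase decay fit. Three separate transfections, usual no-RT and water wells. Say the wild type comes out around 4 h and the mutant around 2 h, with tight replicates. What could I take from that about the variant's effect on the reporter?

The first thing I'd consider is residual plasmid, since it carries the same amplicon and won't disappear after actinomycin D. It would create a floor in the decay curves, and would need to be a sizeable part of the late signal to distort a twofold difference. Your DNase step and no-RT wells address that directly. If those wells are roughly five or more cycles behind the late samples, the contribution is only a few percent at most.

The other issue is that you're measuring decay relative to RPLP0 in drug-treated cells. RPLP0 mRNA is generally long-lived compared with a 6 h chase, and any loss would lengthen both apparent half-lives without creating a difference between their decay rates. Actinomycin D can perturb turnover too, but both constructs share the treatment, promoter and coding sequence. Differences in transfection efficiency largely cancel when each curve is normalised to its own starting point. Six hours covers about one and a half wild-type half-lives and three mutant ones, which is adequate, provided the fitted plateau is sensibly constrained.

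You could reasonably conclude that the G-to-A change destabilises the reporter mRNA in HAP-1 cells under these conditions, roughly doubling its decay rate from 0.17 to 0.35 per hour. With equal transcription, that predicts about half as much reporter mRNA at steady state. The comparison is firmer than the absolute half-lives. Identifying the factor responsible, or showing the same effect in full-length endogenous SLC4A4, would take separate experiments.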